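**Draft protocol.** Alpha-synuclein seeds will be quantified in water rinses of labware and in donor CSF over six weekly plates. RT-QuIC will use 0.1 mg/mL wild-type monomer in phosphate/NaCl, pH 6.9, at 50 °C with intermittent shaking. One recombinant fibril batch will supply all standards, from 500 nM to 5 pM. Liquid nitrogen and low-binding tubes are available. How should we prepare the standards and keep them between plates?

**Comments.** Differences between fibril batches, the familiar hazard, cannot arise with a single batch. The open issue is that a calibrator labelled by mass must keep a constant activity. Storage can preserve all the material while changing how fast it works, and the surrounding liquid can decide whether it does.

The convenient choice here would be to freeze a finished water series. Yet one cycle can markedly shorten its lags, and five go further, probably because broken fibrils offer more ends. The dilute standards shift most, so the curve tilts and unknowns are underestimated. Seeds in CSF show no obvious change after five cycles. The protocol therefore has to specify diluent and freezing history together.

1. Freeze the concentrate in single-use aliquots, and record freezing before and after dilution separately.
2. Make water standards on each plate's day, and assay the rinses unfrozen.
3. Make the standards for CSF samples in seed-negative CSF.
4. Spike one dose into several donors' negative CSF and into water. CSF accelerates or inhibits depending on the laboratory, so allow extra run time.
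5. Measure the local freezing effect on whole series after zero, one and five cycles in both diluents, using replicate wells and unseeded controls in three independent experiments.
6. Score lags blind, fit them against log concentration where the plot is straight, and report quantities across donors as approximate.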